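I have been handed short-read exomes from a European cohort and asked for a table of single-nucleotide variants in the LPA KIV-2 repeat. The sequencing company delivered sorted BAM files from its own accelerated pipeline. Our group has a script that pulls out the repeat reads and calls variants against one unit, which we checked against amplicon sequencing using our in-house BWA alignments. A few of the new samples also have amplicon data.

Running the script on these BAMs is tempting, since it realigns the reads anyway. But it only realigns what it extracts, and the company's aligner has already divided the reads between KIV-2 and its nearly identical neighbors. Reads placed elsewhere stay lost, and intruders become false variants. Even a reimplementation of BWA-MEM could cost something like twenty points of F1. The evidence is thin and does not separate software from settings or reference, so I will treat any difference as unvalidated.

1. I will remap first. I will get the raw reads, or group each entire BAM by read name and convert it to paired FASTQ. Everything goes against the whole genome with our validated aligner, version, options, and reference. I would skip this only if the headers confirmed an identical pipeline or a subset processed both ways gave matching calls.

2. I will determine subtype by counting LPA reads with a short motif spanning the T allele at position 86 of KIV-3 exon 1. The threshold is the mean plus two standard deviations in comparably sequenced KIV-2B noncarriers. This marker is imperfect and established only in Europeans.

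3. I will extract within strict repeat boundaries, keeping multimapping reads. Samples above the threshold get the whole repeat. For the rest, I will omit the first-exon region of the KIV-2B unit, the third copy in transcription direction.

4. I will realign to one unit and call fractions down to about 1%, without assigning variants to particular copies.

5. I will compare with the amplicon data by provider and subtype, using F1 = 2TP/(2TP + FP + FN), where TP, FP, and FN count true, false, and missed calls. KIV-2B variants at exon 1 positions 14, 41, and 86 should have similar fractions. Finding them in nearly everyone would suggest misassigned reads.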